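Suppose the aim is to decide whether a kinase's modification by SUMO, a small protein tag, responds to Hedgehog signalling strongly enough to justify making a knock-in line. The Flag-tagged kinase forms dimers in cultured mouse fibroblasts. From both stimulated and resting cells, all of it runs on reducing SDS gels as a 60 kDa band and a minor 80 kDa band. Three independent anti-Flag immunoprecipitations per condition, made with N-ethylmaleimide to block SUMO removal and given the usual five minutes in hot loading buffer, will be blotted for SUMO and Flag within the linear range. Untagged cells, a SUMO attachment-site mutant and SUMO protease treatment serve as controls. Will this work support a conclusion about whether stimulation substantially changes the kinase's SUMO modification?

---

The 20 kDa gap between the bands fits one SUMO, which typically adds 15 to 20 kDa on a gel. Could the upper band be something else? Size alone would not exclude another modification, but a band that carries both Flag and SUMO, disappears in the attachment-site mutant and collapses with SUMO protease would be convincingly identified.

Does dimerisation confuse matters? A dimer surviving the hot loading buffer would run near 120 kDa or higher, and could hide some modified kinase from the measurement. Yet all the kinase runs at 60 and 80 kDa in both conditions, so the dimers evidently come apart, and I see no reason to change the five minutes of heating. An untagged partner might come down too and contribute SUMO signal, but it would be invisible on the Flag blot, where the upper band's share of the total reports on the tagged kinase alone.

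Might handling create a difference? SUMO proteases act quickly after lysis, but they depend on a catalytic cysteine, which N-ethylmaleimide blocks. Unequal recovery also cancels, because halving the material in a lane halves both bands and leaves their ratio unchanged within the linear range. Any antibody heavy chain would run near 50 kDa and show up in the untagged control.

Then are three replicates enough for a minor band? If the modified fraction varied by about 20% between preparations, the comparison would have a standard error of 20% times the square root of two thirds, or roughly 16%. A doubling is about 0.69 on the natural log scale, around four standard errors. A slight shift could be missed, but the knock-in decision turns on a large one.

Yes, I am fairly confident that this work will support a conclusion about whether Hedgehog stimulation substantially changes the kinase's SUMO modification in these fibroblasts. Go ahead as planned.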